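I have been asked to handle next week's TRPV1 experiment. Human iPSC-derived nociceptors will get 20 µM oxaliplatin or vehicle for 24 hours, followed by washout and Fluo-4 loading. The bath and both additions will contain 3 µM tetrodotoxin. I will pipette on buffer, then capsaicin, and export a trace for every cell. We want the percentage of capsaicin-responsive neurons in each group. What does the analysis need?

My default is to call a cell positive when its capsaicin response exceeds the well's buffer mean plus three standard deviations (SD). That works as long as the buffer addition measures noise, so I should think about whether it will.

A day in 20 µM oxaliplatin is the treatment known to break that assumption, at least in one iPSC line and pipetting setup. Some cells give real calcium transients to buffer, the cutoff climbs, and any agonist responses beneath it go uncounted. In that situation I would limit the cutoff to a calibrated ceiling and list the buffer responders separately.

But all my imaging solutions contain 3 µM tetrodotoxin. It abolishes those buffer responses and spares TRPV1 responses. I don't have to settle whether shear, hyperexcitability or spontaneous firing produces them, since they disappear under the blocker in any case. With another receptor I would need to confirm that the agonist response survives, but capsaicin reads out TRPV1.

So the ordinary procedure will do:

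1. I will hold illumination, exposure and gain constant across both groups.
2. For every cell, I will calculate the fluorescence change (ΔF) after buffer and after capsaicin, each from the baseline just before that addition.
3. I will give the traces and images my routine look for drift and movement.
4. Within each well, I will take the mean and SD of buffer ΔF and set the cutoff at mean + 3 SD.
5. I will count the cells whose capsaicin ΔF exceeds it and divide by the number of neurons analyzed in that well.
6. I will compare these percentages between oxaliplatin and vehicle wells, stating in the methods that tetrodotoxin was present.

A ceiling would have nothing to correct here. I am going ahead with the standard mean + 3 SD cutoff.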